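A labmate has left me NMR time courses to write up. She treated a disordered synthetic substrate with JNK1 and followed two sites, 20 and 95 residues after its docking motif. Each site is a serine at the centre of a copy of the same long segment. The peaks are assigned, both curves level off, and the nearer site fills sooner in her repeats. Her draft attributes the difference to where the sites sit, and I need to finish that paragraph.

I will fit each curve to p(t) = 1 − exp(−kt) and report k_near/k_far as the effect of position in this construct.

That reading would be unsafe if the sites differed in sequence. JNK1 generally modifies serine faster than threonine, and flanks can matter more still, so a near serine beating a far threonine says little about distance. Indeed, spacing contributes little from about 13 to 43 residues downstream. Here, though, the acceptors and flanks are identical, so neither can explain the gap. Both sites are downstream, which excludes the strong suppression of upstream sites, and the far one lies well beyond the range where distance is known to be weak.

Her interpretation stands, and exchanging identical segments would tell me nothing. I will inspect the residuals for lags, calculate the ratio for each repeat, and give its mean and spread. Because reports on spacing are mixed and long spacings are poorly covered, I will check that the gap exceeds the scatter and limit the claim to this substrate.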